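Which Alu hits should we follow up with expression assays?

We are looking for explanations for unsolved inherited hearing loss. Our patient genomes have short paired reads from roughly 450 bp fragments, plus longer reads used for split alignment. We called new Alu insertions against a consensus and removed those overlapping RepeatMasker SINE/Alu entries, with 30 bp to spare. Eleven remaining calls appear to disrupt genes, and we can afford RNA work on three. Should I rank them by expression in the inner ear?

Refilter before ranking: discard any call within 200 bp of a 7SLRNA annotation, and any call supported solely by pairs within one fragment length of a reference Alu.

Your SINE/Alu selection missed 7SL genes and pseudogenes, which sit in the srpRNA class. Alu evolved from 7SL, so their reads can masquerade as insertions. Few calls arise this way overall, but real gene disruptions are so scarce that these could take your three slots.

Your 30 bp allowance also covers only breakpoint uncertainty. An ordinary fragment from the long tail can land one mate in an old Alu and produce a call hundreds of bases off. Measure your size distribution and pad both sides by an upper percentile, which will exceed 450 bp. Ask for two supporting fragments per side as well. Keep calls with long, uniquely anchored split reads out of this wider filter, or you will lose good candidates.

These distances are rules of thumb, so compare them with where excess calls fade in your genome-wide set. Then confirm the survivors by PCR and rank those by biology.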